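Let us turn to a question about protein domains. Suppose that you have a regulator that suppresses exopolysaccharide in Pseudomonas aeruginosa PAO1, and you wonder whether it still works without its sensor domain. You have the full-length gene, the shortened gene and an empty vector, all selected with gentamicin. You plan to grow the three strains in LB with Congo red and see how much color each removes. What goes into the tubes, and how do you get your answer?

Your number is made in the centrifuge. Dye attached to the matrix goes to the bottom, dissolved dye stays above, and you measure what stays. Calling the difference binding assumes that the dye has no other way down.

Now, most of you would add gentamicin out of habit. But gentamicin precipitates Congo red in LB. We have that from people's experience at the bench, rather than from a controlled comparison, and you should act on it. The probable cause is attraction between the positively charged drug and the negatively charged dye. Once the precipitate joins the pellet, your spectrophotometer cannot tell it from dye held by polysaccharide.

So use 50 µg/mL gentamicin while you maintain the strains, and stop there. Your assay broth is Lennox LB with 40 µg/mL Congo red and whatever inducer you need. You also want a tube of that broth with no bacteria, and a wild-type culture with no dye. Neither gets the antibiotic.

Let them all stand at 37°C for three days. Vortex and pipette to break up the growth, save a little for plating, and spin at 14,000 g for five minutes. Read each supernatant at 490 nm.

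There are then two subtractions. Take the dye-free wild-type reading from your sample reading, which leaves the signal of dissolved dye. Take that from the bacteria-free reading, which gives the dye removed. Divide by the bacteria-free reading and multiply by a hundred.

Why save some for plating? If the shortened regulator looks just like the empty vector, the cells might have lost its plasmid. Counts on agar with and without gentamicin tell you how many kept the marker. If many lost it, a briefer assay or a chromosomal copy is the first thing to try.

To learn what that sensor domain does, then, grow all three strains and both references without gentamicin, and compare the percentages bound.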